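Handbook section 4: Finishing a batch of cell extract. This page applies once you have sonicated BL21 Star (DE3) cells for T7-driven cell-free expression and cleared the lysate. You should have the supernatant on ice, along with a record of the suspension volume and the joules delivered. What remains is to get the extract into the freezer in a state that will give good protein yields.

Let sonication dose decide whether you perform run-off, a warm incubation before freezing.

1. Divide joules by milliliters, because strain alone cannot settle the choice.
2. Near 540 J/ml, freeze directly, since optimally lysed extract usually does best untreated.
3. Near 1,070 J/ml, incubate for one hour at 37°C, spin again, and freeze the supernatant. Excess energy costs activity, and this recovers some.
4. Check by comparing treated and untreated portions, because the evidence is limited. Recalibrate these doses unless you use 1 ml samples and a 3 mm probe at 50% amplitude.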